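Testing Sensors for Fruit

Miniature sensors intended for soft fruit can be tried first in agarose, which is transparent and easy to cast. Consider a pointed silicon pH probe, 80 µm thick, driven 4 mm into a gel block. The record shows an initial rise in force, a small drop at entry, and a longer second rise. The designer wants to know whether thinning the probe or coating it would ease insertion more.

The second rise has two possible sources, which the curve alone cannot distinguish. The first is fracture mode. Thin, sharp tips tend to split agarose along a straight crack with little added force. Thick tips, even pointed ones, can generate conical cracks and compact the gel, multiplying the slope by tens or more. The second source is friction, and lubrication can sometimes remove most of the peak force.

To distinguish them, insert bare and lubricated probes while filming with DiI, a crack-staining dye, at 2 mg/mL in ethanol. Measure true tip depth and withdrawal force. Sort the trials by crack shape before averaging their slopes.

Cones with penetration well short of travel favor a thinner, sharper tip. Straight cracks with substantial withdrawal force favor a coating. If lubrication changes the crack, its benefit cannot be assigned wholly to sidewall friction.

Expectations for this size and depth are extrapolated, and results differ between laboratories, so confirm them in the gel at hand. Fruit needs separate testing, because equal stiffness does not imply equal fracture behavior.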